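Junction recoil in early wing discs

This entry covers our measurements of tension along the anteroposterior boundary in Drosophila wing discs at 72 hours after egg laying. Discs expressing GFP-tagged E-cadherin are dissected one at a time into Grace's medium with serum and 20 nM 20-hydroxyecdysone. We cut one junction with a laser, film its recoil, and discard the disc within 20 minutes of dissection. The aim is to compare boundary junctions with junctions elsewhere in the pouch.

1. Use the standard medium as it is. When discs this young are cultured for many hours, growth can fade, possibly because of extracellular adenosine, and adenosine deaminase at about 8.3 ng/ml is reported to help. Here each disc is finished within 20 minutes and the readout takes seconds, so the enzyme is not called for.
2. Add the hormone on the day and use one batch of medium throughout, so that all discs experience the same conditions.
3. Mount the disc with spacers, because squeezing the tissue can alter its tension.
4. Record several frames before the cut to establish the resting distance between the junction's two vertices.
5. Cut with fixed laser settings and image rapidly, since recoil is fastest at the start. Reject cuts that wound neighbouring cells.
6. Divide the initial increase in vertex separation by the elapsed time. This velocity reflects relative tension, provided that friction is similar between sites.
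7. Alternate boundary and control cuts through the session, so that instrument drift affects both groups equally.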